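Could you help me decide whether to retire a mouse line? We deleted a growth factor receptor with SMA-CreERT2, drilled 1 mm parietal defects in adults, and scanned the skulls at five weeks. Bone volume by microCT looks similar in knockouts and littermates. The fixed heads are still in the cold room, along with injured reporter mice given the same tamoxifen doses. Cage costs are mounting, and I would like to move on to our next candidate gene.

Most people would trust the scans and retire the line. However, roughly 60% of new bone forms along the dura, where SMA-CreERT2 barely acts. Halving the rest lowers total new bone only about 20%, and old bone in the scan dilutes that further.

Keep the colony until you have sectioned those heads. Confirm where your reporters show recombination. On central sagittal sections, including flanking bone, trace new bone separately at the outer surface, leading edge and dural surface. Base your decision on genotype comparisons at the labeled sites, using dural bone as an internal comparison.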